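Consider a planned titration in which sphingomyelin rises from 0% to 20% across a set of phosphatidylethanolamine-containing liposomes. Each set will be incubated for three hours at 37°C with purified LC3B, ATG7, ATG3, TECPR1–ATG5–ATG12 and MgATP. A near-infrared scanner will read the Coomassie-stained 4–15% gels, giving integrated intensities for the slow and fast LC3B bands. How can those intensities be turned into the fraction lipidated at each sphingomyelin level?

Start with three pools: unmodified LC3B (U), lipidated LC3B (L), and a soluble form (S) that requires ATG7 and ATP but neither ATG3 nor liposomes. The desired fraction is L / (U + L + S).

S migrates with L, and the scanner simply adds their signals. A whole reaction therefore gives (L + S) / (U + L + S), which is too high and can exceed zero without any lipidation.

Omitting ATP sets both L and S to zero, revealing nothing about the overlap. Omitting ATG3 removes only L, so include that control for each composition.

To isolate L, pellet the liposomes before adding sample buffer and remove the supernatant completely. L goes down with the membranes, leaving U and S above. Make both fractions up to the same volume and load equal volumes, so that their intensities can be added. Then:

**% lipidated = 100 × fast pellet band / all LC3B bands in both fractions.**

Sedimentation alone doesn't prove conjugation, so subtract the identically calculated no-ATG3 percentage, and plot the difference against sphingomyelin content.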